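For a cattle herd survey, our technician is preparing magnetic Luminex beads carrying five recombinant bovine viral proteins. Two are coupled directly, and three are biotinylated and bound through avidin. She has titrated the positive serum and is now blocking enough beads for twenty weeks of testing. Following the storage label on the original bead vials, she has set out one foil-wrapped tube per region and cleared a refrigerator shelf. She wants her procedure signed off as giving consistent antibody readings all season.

The storage step needs changing before she finishes today. That label describes bare beads, whereas shelf life now depends on the proteins. Sturdy antigens may last two months refrigerated, but others drift sooner, and her three biotinylated ones are the likeliest. Their readings could increase or decrease independently, so rescaling whole plates would not rescue the season.

She should split each region into one-run aliquots and freeze them immediately at −80°C, still protected from light. Both kinds of bead withstand one thaw in plain storage buffer, meaning PBS at pH 7.4, 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. A full plate takes 60,000 beads per region, including excess. Regions are pooled after thawing and never refrozen.

To confirm this for her proteins, she should hold back one refrigerated set and compare it tomorrow with a thawed set across triplicate dilutions of positive serum. Curves should coincide, with CVs generally under 10%. Otherwise, that antigen needs fresh small batches.

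Twenty weeks fits the informal six-month limit, which is thinly documented. Every plate should therefore carry newly thawed control serum, tracked separately for each protein.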